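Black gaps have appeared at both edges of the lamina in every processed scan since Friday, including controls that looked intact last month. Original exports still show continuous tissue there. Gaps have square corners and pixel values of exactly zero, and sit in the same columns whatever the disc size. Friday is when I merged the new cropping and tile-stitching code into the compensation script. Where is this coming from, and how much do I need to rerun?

It's almost certainly Friday's cropping and stitching code. Square corners, exact zeros and fixed columns point to array positions that were never filled or were masked out, and the intact exports mean your data are safe.

The likeliest fault is a mismatch between tile size and placement, such as trimming the overlap but still stepping by the full width. Calculate source and destination ranges from the same coordinates. Next is blending weights that fall to zero at the seams, fixed by overlapping the tiles enough and dividing by the summed weights. Third is padding that produces invalid values during compensation, which later become zeros. For that, exclude the padding and put a small floor under the denominator.

Run one control through the old and new versions to confirm, saving the array after cropping, compensation and stitching. Then pass an image of ones through with compensation off. It should come back as all ones. If gaps appear, count the writes to each pixel: none means indexing, while written pixels that stay zero suggest weights or copied padding. If gaps need compensation on, look for NaNs and infinities before integer conversion.

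Rerun everything processed since the merge from the original exports, including scans that look fine, plus any segmentations, measurements and statistics derived from them. Redo manual markings and defect grading too, since the gaps could have been scored as disinsertions. Earlier results can stay unless they were overwritten or share a normalisation with the new batch. Move the bad outputs aside and clear cached intermediates first.

Before launching the batch, check that the fixed version matches last month's output on a few controls. Keep each A-scan at full depth during compensation, because the calculation uses the signal beneath each pixel and cropping it changes the answer. If the repair drags on, revert to Thursday's version, and keep the image of ones as an automatic test for future merges.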